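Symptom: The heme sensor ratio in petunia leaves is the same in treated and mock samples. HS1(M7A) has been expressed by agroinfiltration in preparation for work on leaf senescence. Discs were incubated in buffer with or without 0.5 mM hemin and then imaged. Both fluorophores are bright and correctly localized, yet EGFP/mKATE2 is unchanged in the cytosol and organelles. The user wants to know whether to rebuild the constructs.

Likely cause: Too little hemin may be entering the cells. This explanation is unproven, and surfactants are an untested fix, but a flat result alone does not show a broken or saturated sensor.

Action: Keep the constructs and challenge them through the leaf's heme pathway.

1. Incubate age-matched discs in darkness for about 24 hours with 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4. Extra heme should reduce the ratio.
2. Give other discs 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if necessary. Inhibiting synthesis should increase the ratio, perhaps by about half.
3. Compare summed EGFP/summed mKATE2 with each compartment's mock. Use cytosol, plastids and mitochondria, as nuclei hardly react.
4. Try HS1 too, since it often responds more clearly.

Accept a sensor that moves both ways and whose baseline does not depend on expression level. Total extractable heme need not change.

Limits: This guidance comes from tobacco and Arabidopsis, and results across labs are inconsistent. Check it in petunia by repeating hemin next to ALA.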